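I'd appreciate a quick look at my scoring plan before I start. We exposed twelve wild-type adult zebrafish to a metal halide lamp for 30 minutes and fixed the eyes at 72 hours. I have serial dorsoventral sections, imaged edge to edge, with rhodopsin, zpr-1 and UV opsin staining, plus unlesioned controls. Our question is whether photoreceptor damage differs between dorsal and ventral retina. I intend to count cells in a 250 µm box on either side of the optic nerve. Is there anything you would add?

Change the landmark first. The zebrafish optic nerve head is well inside the ventral half. The narrow band of rod and red/green cone damage can sit dorsal of the nerve while remaining mostly ventral of the retina's center, so your boxes could give you the rod answer backward. Enlarging them or correcting for side length would keep the same misassignment. Small boxes can also miss much of a lesion.

1. Draw a line following the retina from the ventral margin to the dorsal margin. Call its length L, and divide the halves at L/2. Note the nerve only for reference.
2. For each stain, record the distances to the lesion's ventral border, a, and dorsal border, b. UV cone loss ends abruptly. Rod loss tapers, so choose one cutoff beforehand, such as at least 50% less rhodopsin than at the equivalent control location.
3. Compute ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)). Divide each by L/2 and multiply by 100.
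4. Do this at matched anterior, central and posterior levels, including sections without the nerve. Compare halves within each animal. Keep the stains separate, because UV cone damage may reach farther dorsally while rod damage reaches farther ventrally.
5. If you also want the proportion of cells lost, place your boxes at set distances from the midpoint.
6. Plot the borders, nerve and midpoint on one axis. Report any damage between the two landmarks, since nerve-based analyses assign it to the other side.
7. Move the midpoint each way by your tracing error and recompute. A narrow band's ratio can change considerably.

The evidence for these patterns is limited to pigmented fish shortly after brief, intense, UV-containing light, so let your own plots establish the direction. Describe the outcome as lesion location, which alone cannot show that either half is inherently more vulnerable.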